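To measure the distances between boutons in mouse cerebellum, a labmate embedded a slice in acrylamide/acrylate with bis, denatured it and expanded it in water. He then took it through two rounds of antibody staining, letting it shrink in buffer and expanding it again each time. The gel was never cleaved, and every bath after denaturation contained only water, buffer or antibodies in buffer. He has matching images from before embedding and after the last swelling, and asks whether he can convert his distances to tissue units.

The usual approach is to divide by an expansion factor measured from landmarks, and its weakness is that one factor cannot correct uneven swelling. That is a particular concern when a new gel is polymerized inside an uncleaved bis gel. Leftover vinyl groups can then link the two networks, which is why such samples are treated between castings with ammonium persulfate and TEMED in monomer-free water.

His sample, however, was cast only once. The later baths supplied neither monomer nor initiator, so each expansion was the same network taking up water again. Its remaining vinyl groups had no second gel to join. A radical treatment would serve no purpose and might harm his labels.

He should proceed as planned. He can register the final image to the original using matched landmarks, take the fitted scale as the expansion factor and divide each bouton distance by it. The factor should come from the swelling in which he measured the boutons, because residual salt changes gel size. The ordinary inspection of registration residuals will show how much local distortion remains.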